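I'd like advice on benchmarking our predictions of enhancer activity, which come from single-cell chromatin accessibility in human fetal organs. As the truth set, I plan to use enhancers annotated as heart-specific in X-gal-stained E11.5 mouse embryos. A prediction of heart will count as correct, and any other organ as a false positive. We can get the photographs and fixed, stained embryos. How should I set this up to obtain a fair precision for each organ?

Check the liver entries in your truth set first. Some enhancers annotated as heart-specific are strongly accessible only in liver cell types in human fetal tissue, and their mouse reporters can be active in both organs. Your rule would penalise a correct liver prediction. These cases are known from expert inspection and images of individual embryos, without quantification, so there is no correction factor to apply.

1. Rescore the whole mounts specifically for liver, with annotations and predictions concealed. This matters most.
2. Start with liver-accessible enhancers, but include the others. Accessibility has no established reliability as a screen, its absence doesn't exclude activity, and revisiting only your predicted positives would bias the benchmark.
3. Select a few embryos that still look negative. Add a known liver-positive embryo and a stained nontransgenic embryo.
4. Embed without xylene, since it could dissolve the stain. Dehydrate through 80%, 95% and three changes of 100% ethanol, then wash in 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol, for 20 minutes per step.
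5. Cut 5 µm sections and image in bright field and with H&E. Inspect the sinusoids, where stain can lie in cells resembling erythroblasts, as it does for mm101.
6. Accept the run only if the positive liver stays blue and the nontransgenic liver has no stain.

Why would liver activity be missed in the first place? The cause isn't known. The liver's own colour and its position just under the heart might conceal the blue. Or the stain may be visible and simply never written down, in which case rescoring could be all you need.

Let the comparison decide. If reporter stain emerges only in sections, section such embryos before counting their liver predictions as false. If sections and rescoring agree, calculate precision against the rescored whole mounts.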